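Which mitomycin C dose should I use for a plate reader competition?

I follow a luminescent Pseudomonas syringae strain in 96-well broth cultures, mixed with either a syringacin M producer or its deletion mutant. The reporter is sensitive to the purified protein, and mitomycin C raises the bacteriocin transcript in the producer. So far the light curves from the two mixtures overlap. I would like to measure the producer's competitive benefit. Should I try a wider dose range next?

I would work on release first. Syringacin M has no known dedicated lysis gene, so your induced cells are probably keeping it inside. A luminescent target is no more exposed to that protein than one counted on agar.

Move the mixtures onto something you can dry. Spot 5 µL of each 1:1 mix at OD600 0.01 onto filter discs on King's B with a soft overlay containing 1 mM CaCl₂. Grow them for 16 hours at 28°C. Lift the discs off and hold them for 4 hours at room temperature in a closed chamber over saturated MgCl₂. This kills most producers and frees the bacteriocin. Return the unwashed discs to fresh overlays, and read them 48 hours after spotting. Don't skip the regrowth, since that is when suppression emerges.

Use log10(light with mutant / light with producer), after background subtraction, and include undried pairs. Light also depends on metabolism, so confirm the result with selective counts. Support comes from a single strain pair, and other induction regimens have not been ruled out.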